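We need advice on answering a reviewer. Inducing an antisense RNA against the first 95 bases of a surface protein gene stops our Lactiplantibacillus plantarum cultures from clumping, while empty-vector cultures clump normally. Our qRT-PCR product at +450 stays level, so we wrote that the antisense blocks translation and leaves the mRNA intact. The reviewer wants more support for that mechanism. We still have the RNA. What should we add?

First test whether the message really is intact. Antisense may deplete its binding site while RNA at +450 persists. Repeat the qRT-PCR with a forward primer inside the target, near +20, and a reverse primer outside, near +170. This reads continuity through the site without amplifying the antisense or plasmid.

Such local loss is not seen consistently, so check both amplicons side by side, normalized to your reference and uninduced cultures. If only the new signal falls, withdraw the claim of intact mRNA. If both hold, a translation block remains plausible, and you should measure the protein.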